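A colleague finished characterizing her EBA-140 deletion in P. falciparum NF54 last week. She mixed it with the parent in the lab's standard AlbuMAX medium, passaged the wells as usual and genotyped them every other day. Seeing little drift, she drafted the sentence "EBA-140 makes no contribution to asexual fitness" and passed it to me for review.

That sentence may dismiss a large cost, because an EBA-140 knockout can nearly keep pace in AlbuMAX while losing quickly in human serum. The evidence is limited, so she should check her own line. She should adapt each line separately for two cycles to 0.5% AlbuMAX II and to 10% non-immune, compatible serum, then compete them 1:1 in both simultaneously with matched erythrocytes. Sampling each cycle for seven cycles, she can estimate the cost as minus the slope of ln(knockout/parent) against cycle, and report it for each medium.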